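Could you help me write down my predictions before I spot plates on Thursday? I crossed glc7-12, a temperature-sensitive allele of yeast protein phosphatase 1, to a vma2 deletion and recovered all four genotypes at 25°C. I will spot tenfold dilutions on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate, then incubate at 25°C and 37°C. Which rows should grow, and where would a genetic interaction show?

Each spot reflects the medium as well as genotype and temperature, and your pH 5 medium suppresses glc7-12, as it does rsp5-1. Predict clear growth of wild type and both single mutants at both temperatures, though colony sizes may differ. The double mutant should resemble vma2Δ at 25°C and grow very poorly at 37°C. Score the interaction there, against both single mutants on the same plate. Evidence for this suppression is only qualitative, so also spot glc7-12 and wild type on unbuffered YEPD, where the mutant should fail at 37°C.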